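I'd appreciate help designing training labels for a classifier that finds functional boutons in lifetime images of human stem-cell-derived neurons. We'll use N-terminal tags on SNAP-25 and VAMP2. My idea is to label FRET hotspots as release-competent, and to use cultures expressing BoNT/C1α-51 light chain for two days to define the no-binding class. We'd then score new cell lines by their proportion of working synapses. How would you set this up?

Change the labels first. In dissociated cortical neurons, cutting syntaxin clears this pair's FRET from shafts, yet boutons remain hotspots, about 12–16% bound, while release is blocked. If your cells behave similarly, your classifier would call silent boutons functional and learn real binding as background.

Take no-binding examples from donor-only boutons, and take functional labels from an independent release assay, such as stimulated dye unloading in the same boutons.

Then find out what your human neurons do. Image the pair with and without light chain at matched acceptor expression, beside the donor-only sample. Treated shafts should reach the donor-only level; if not, sort out cleavage. Use syntaxin immunostaining if the untreated shafts are already low. Treated boutons at that same level mean no detectable remainder. If they stand clearly higher, annotate them as toxin-resistant FRET, rather than as binary complexes, which these images cannot identify.

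Train on the release labels, and require the model to reject held-out silenced boutons before you score any new lines.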